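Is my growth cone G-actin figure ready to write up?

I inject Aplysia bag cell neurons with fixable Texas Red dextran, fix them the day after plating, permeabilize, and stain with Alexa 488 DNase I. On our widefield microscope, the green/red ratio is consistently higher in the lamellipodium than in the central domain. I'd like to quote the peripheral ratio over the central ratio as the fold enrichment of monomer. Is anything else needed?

You need one more control, and it may show that your number is too small. DNase I also binds pointed ends and mitochondria. Although the lamellipodium is full of filaments, expect most of its staining to be soluble. The central domain is the likelier problem, since its mitochondria add green while displacing red. This expectation rests on little data, so test it yourself.

Take about a dozen sister growth cones per culture and extract them before fixation. Give them 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of taxol and phalloidin, brought to about 1000 mOsm with salts and sucrose. Wash once, fix, and stain at 5 µg/mL in parallel with your usual preparation, keeping acquisition identical.

Using only background-subtracted green intensities, find f = extracted mean/fixed-first mean for each domain. Quote both fractions with your enrichment. A greater central f makes your figure a probable underestimate, while a greater peripheral f means that bound probe could explain the gradient.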